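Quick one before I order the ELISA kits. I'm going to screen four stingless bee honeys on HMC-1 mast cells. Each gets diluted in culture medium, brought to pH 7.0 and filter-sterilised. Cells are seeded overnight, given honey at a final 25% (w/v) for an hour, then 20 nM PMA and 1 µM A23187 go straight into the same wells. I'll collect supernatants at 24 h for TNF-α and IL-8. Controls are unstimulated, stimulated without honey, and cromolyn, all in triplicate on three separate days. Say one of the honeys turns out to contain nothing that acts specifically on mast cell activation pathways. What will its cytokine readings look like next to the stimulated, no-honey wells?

Let's start with what 25% honey does to the medium. We're adding 250 g/L, and even watery stingless bee honey is roughly 60–70% sugar. That adds around 600–1,000 mOsm/kg, depending on how much is disaccharide, to medium at about 300. So our cells sit at three to four times normal osmolality for 25 hours, and neither neutralising nor filtering changes that.

Could they cope? Mild hypertonicity can actually raise IL-8, but we're far beyond that range. The cells will shrink within minutes, translation will largely stop, and most will probably die. Both readouts depend mainly on new protein synthesis, so leakage from dying cells won't make up the loss. Our controls are all roughly isotonic, so none will reveal this.

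We should therefore expect TNF-α and IL-8 far below the stimulated wells, probably near or below the unstimulated ones. An inactive honey will look like a powerful inhibitor, quite possibly better than cromolyn. Before ordering kits, let's run a dilution series from about 0.25% to 2%, measuring osmolality and 25-hour viability by dye exclusion. Then we screen at tolerated doses against an osmotically matched artificial honey, and only count suppression beyond that control.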